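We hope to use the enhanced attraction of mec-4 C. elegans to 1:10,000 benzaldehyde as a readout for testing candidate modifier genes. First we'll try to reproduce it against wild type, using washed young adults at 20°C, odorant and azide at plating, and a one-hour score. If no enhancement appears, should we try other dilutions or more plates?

Before either, ask whether your two groups are equally ready when the clock starts. If one lags, a shared deadline takes something off its apparent ability. Brain slices from aged rats, for example, seem poor at weakening their synapses four hours after cutting, yet nearly match younger slices a couple of hours later.

In your assay the lag comes from washing, which leaves mec-4 worms in clumps for about 15 minutes. Wild type gets first use of the gradient, and that could cancel the very advantage that you need. This explanation hasn't been tested directly, but more plates would preserve any such handicap. So would merely extending the run or excluding the origin, since the mutants would still have met a staler odor source.

Repeat the comparison with both strains resting on odorless, azide-free plates for 15 minutes. Confirm that they have separated, add benzaldehyde and solvent, and wait 5 minutes before adding azide. Score after more than 2 hours, keeping the duration constant, as (odor − control)/(odor + control), counting only paralyzed worms in equal areas around the spots.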